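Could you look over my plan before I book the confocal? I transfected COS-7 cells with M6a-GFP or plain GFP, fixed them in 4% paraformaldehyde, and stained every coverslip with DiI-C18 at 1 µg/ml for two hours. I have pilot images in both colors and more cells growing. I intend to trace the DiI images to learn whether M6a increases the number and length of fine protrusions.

Change the tracing label first. M6a can induce tubules just 100–200 nm wide that DiI fills poorly. Missed tubules and tips would fall mainly in your M6a group, shrinking the effect despite identical staining. Phalloidin also misses their actin-poor ends.

1. Trace M6a's own GFP. Replace plain GFP with a GFP-tagged membrane protein that reaches the surface without inducing tubules, because thin protrusions hold little cytoplasm.

2. If you need a shared stain, make both constructs red and try NBD-C6-sphingomyelin, which reaches tips better but overlaps GFP. Fix in 4% paraformaldehyde for 30–60 minutes, stain at 5 µM in PBS for 1–3 hours at room temperature, and rinse gently without detergent.

3. Validate any shared stain, since the evidence on these dyes is qualitative and limited to one protein. Trace the same cells independently in both channels, especially the longest tubules. Divide stain count by tag count, and stained length by tagged length for matched tubules. If either ratio falls below one by more than your repeat-tracing error, switch labels or optimize and recheck. More dye may not help.

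4. Compare tag-channel counts and lengths live and after fixation in both groups. Fixation can shorten protrusions or remove about half, although losses for M6a are unmeasured. The previous check cannot reveal this, because both channels lose the same structures. If either measure falls, collect your data live with fast, gentle imaging.

5. Set a length cutoff beforehand. Counting protrusions longer than 5 µm in about 30 cells per construct is a reasonable start. Keep all lengths if short protrusions matter, and score detached fragments separately.

Fix before adding any antibody against M6a, which can collapse live tubules. Even fixed tubules can tremble, so scan quickly and compare repeated frames. Report them as protrusions, since many may be retraction fibers.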